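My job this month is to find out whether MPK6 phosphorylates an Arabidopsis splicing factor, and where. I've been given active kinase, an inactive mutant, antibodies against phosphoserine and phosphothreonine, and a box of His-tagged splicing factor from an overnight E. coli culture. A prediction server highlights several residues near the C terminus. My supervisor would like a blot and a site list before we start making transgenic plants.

Normally I'd mix substrate, kinase and ATP, show a band, and list every phosphosite found, but that assumes the substrate starts bare. Even without a kinase domain, a plant protein can pick up phosphate on serine, threonine and tyrosine from E. coli's kinases. I could spend months making plants mutated at sites MPK6 never touched. The evidence doesn't say how likely that is, so I have to look.

1. My priority is a baseline. I'll blot the protein straight from the box and have it searched by mass spectrometry for phosphate on all three residues. Each band gets its own analysis, because running faster doesn't make a band unmodified. If nothing shows, I can carry on with the usual controls.

2. I'll reserve enough of this preparation for every comparison. A new one, particularly with different phosphatase inhibitors, could start at another level.

3. I may try lambda phosphatase, but I'll verify the outcome and remove or inhibit it before the reaction. Even extra enzyme can leave signal, and alkaline phosphatases may have no effect. Fading or phosphopeptides would indicate real phosphate, while failure to fade wouldn't rule it out.

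4. I'll book the isotope bench, since gamma-labelled ATP reveals new phosphate alone. Beside the full reaction I'll run the inactive mutant, substrate without MPK6, and MPK6 without substrate.

5. For any antibody readout, I'll calculate R = unsaturated phospho-signal / substrate amount and report R(complete) − R(no kinase). The rise must be repeatable and vanish without ATP or active enzyme.

6. Untreated and kinase-treated protein will be mapped in the same session. Only sites that appear or grow go on my list, and I'll test whether alanine substitutions reduce fresh labelling. I'll flag coverage gaps as unresolved. If the server likes a site that was already occupied, that still doesn't show that Arabidopsis uses it.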